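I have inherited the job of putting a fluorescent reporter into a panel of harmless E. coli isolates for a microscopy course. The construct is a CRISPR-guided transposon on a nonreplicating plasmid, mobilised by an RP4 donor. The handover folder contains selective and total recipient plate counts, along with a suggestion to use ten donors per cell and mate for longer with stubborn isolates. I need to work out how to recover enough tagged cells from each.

Before I add donors, what stops them from mating with a cell that already has the plasmid? I see no entry-exclusion gene on the map, so probably nothing. Repeated rounds could kill my recipients, however accurately the transposon targets. Dividing tagged cells by survivors would never warn me.

My first job is therefore to add trbK from RP4, which takes only a few hundred bases including a suitable promoter and ribosome-binding site. It must be on the DNA that crosses over. I'll put it beside the reporter within the transposon, accepting that it could affect growth or hinder later RP4 matings. I also need to remove or methylate sites these isolates restrict and avoid their own CRISPR targets, or the gene may be destroyed before it acts.

I can't assume every isolate benefits. I'll set up triplicates of old and new constructs at 1:1 and 10:1, using the same recipient input and time, plus spots without donors. After counterselection, total recipients divided by the count from those spots gives me survival. Tagged cells per mating will decide the winner. If deaths continue, I'll cut donors or time.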